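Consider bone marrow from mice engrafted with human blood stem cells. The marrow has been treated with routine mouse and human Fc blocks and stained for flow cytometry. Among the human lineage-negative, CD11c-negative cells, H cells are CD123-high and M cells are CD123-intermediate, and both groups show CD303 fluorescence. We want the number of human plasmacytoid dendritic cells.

Most people would gate against a fluorescence-minus-one control and report H + M. But fluorescence = background + specific binding + nonspecific binding. Omitting the antibody removes both binding terms, so it cannot separate them. If M's signal is nonspecific, we overcount by (H + M)/H.

We must therefore suppress the last term alone, which probably involves CD64 and can survive routine blocking. Preincubate another aliquot with added human IgG plus TruStain FcX, stain without washing, and count CD123-high cells retaining CD303. The evidence comes from cultures, so check in marrow whether M fades while H holds.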